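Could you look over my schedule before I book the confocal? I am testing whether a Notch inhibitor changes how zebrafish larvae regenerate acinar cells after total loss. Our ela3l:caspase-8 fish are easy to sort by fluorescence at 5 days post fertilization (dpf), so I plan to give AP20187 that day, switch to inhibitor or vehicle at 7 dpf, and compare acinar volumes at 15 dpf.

Move the ablation to 7–9 dpf, using 5 µM AP20187, and add the inhibitor afterward. Despite its fluorescence, the pancreas proliferates rapidly until about 7 dpf. Your schedule would spare roughly a twentieth of the acinar tissue, so you might just measure the inhibitor's effect on survivors. Waiting gives virtually complete loss and a delayed recovery, probably from ela3l-negative progenitors, although their role is unproven. Check ablated larvae without inhibitor 2–4 days after washout, following 48 hours of EdU. If labeled acinar cells are common, start later rather than increasing the dose.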